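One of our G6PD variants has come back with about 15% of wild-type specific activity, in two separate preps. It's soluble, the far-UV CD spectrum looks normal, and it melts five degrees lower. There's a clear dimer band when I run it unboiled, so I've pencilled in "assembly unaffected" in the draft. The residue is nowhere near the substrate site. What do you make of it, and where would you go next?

I'd take out "assembly unaffected". That band may be the defect, and normal CD says little about interfaces. I suspect impaired structural NADP+ binding, which can leave a distorted, heat-labile, poorly active dimer that resists dissociation and cannot tetramerize.

Rerun the SDS gel beside wild type, loading unboiled without SDS or reductant, and quantify each dimer band as a fraction of its lane. Wild type mostly dissociates, so excess slow dimer suggests a defect. This may not hold everywhere, and bands can reflect disulfides or incomplete unfolding.

Check for missing tetramer against wild type by size exclusion at several concentrations in 80 mM sodium phosphate pH 8.0, with and without 10 to 100 µM NADP+.

Alternatively, a weak dimer could fall apart at assay dilution. Try mass photometry at 20 to 50 nM, and look for rescued activity after preincubation across a range of enzyme and NADP+ concentrations.

If assembly matches wild type, measure kcat and Km for both substrates, since distant substitutions can still disturb catalysis.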